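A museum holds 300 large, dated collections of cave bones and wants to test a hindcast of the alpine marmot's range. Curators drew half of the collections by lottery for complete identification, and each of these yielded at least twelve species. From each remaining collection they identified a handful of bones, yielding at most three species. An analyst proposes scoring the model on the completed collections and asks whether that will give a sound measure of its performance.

Selecting rich sites can depress specificity and overall discrimination when those sites lie disproportionately in predicted-suitable areas. Here a lottery decided which lists became long, so richness is unrelated to predicted suitability apart from chance.

Let Se and Sp be the model's sensitivity and specificity against true occupancy. Recorded absences are a mixture, with a fraction m coming from occupied places where marmots went unrecorded. Assume that these resemble other occupied places. The model calls them unsuitable with probability 1 − Se, and calls real absences unsuitable with probability Sp. Observed specificity is therefore (1 − m)Sp + m(1 − Se).

Adding Se and subtracting one gives the observed true skill statistic, which is (1 − m)(Se + Sp − 1).

Random selection leaves Se and Sp unchanged in expectation, while complete identification reduces m. For a model better than chance, observed specificity and skill should thus rise towards their true values.

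The analyst should go ahead. Fix the threshold on modern data, score the 150 completed collections, and report the counts and prevalence, confirming that neither presences nor absences are scarce.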